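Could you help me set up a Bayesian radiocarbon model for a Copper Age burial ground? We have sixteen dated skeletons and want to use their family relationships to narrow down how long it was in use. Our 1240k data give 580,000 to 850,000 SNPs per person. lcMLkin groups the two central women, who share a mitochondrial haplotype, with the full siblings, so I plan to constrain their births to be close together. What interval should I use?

Confirm that they are sisters before choosing an interval. lcMLkin can overestimate k0, the fraction of the genome with no allele identical by descent, enough to place mother and daughter inside the sibling cluster at your coverage. How often is unknown, but it would remove a generation from your model. Do the following for all first-degree pairs, however convincing the clusters look.

1. Impute each person separately with GLIMPSE and run ancIBD. Plot the count of segments over 12 cM against their total length for all pairs. Parent and child share almost all the autosomes in a few very long pieces. Siblings share around three quarters in more pieces.

2. Using unimputed pseudo-haploid calls, plot mismatches divided by overlapping SNPs along each chromosome. Let b be the average for unrelated people at your site. Both relationships average 0.75b, but parent and child remain there, while siblings have long runs at 0.5b, 0.75b and b.

3. Begin with 1 Mb windows. Smooth or widen them until the standard error, sqrt(p(1−p)/n) for rate p and n SNPs, is well below 0.25b. Compare with secure pairs of each kind at similar coverage.

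4. Accept two agreeing checks over k0. If they disagree or are too noisy, record an unresolved first-degree relationship.

5. For parent and child, find the direction through relatives. Without inbreeding, a daughter is related to her father's family and her mother is not. Anyone who died before puberty cannot be a parent, but adult ages settle nothing. Leave the direction open if necessary.

6. Test the tree against everyone's sharing, and inspect runs of homozygosity, since close inbreeding alters these expectations.

Then set your priors, allowing a plausible spread of births for siblings and a generation interval for parent and child. Where type or direction remains open, run each alternative and report how the cemetery's duration changes.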